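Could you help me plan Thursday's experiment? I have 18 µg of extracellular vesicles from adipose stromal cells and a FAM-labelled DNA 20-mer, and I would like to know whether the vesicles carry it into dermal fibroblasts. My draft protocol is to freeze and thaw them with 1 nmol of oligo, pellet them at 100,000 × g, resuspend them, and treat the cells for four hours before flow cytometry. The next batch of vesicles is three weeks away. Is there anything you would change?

Drop the spin. With so little material, one ultracentrifugation can remove nearly all vesicle-associated signal, probably through poor recovery, making a working carrier look inactive. Unless you have verified recovery, add the entire loading mixture to the fibroblasts in a final 250 µL. Give control wells the same buffer and the full 1 nmol of oligo without vesicles, so both conditions contain 4 µM. After four hours, wash the cells and measure them. Fluorescence with vesicles minus fluorescence with free oligo estimates the vesicles' contribution, although it does not prove cytosolic delivery.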